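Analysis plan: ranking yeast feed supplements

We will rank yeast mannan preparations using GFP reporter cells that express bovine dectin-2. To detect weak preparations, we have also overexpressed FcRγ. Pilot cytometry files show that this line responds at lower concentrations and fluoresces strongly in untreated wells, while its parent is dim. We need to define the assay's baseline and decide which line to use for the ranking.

A quick analysis would label untreated cells as resting and choose the line with the lowest EC50. Both decisions could be wrong. Added FcRγ can reveal weak recognition of the culture's own glycans, and a more sensitive line can be worse at distinguishing doses.

**Baseline.** We will first compare parental, receptor-only, adaptor-only and double-expressing cells. This establishes receptor dependence but cannot show binding.

The central test is sugar competition. Cells will grow for about 48 hours in ordinary medium, 25 mM mannose or 25 mM galactose. Mannose should occupy the receptor without clustering it, while galactose serves as the nonbinding control. The long exposure matters because existing GFP clears slowly. Cytometry will follow a 16-hour mock stimulation in the same media. Since mannose can alter metabolism, we will confirm that it spares an unrelated response, such as dectin-1 signaling.

A decrease specific to mannose will be reported as likely self-recognition, without assigning the glycans to the same cell, its neighbors or serum. Any remainder could be incomplete competition, lingering GFP or spontaneous signaling. Evidence for this interpretation is narrow, so we will rely on these controls to establish it for the bovine receptor.

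**Choice of line.** With and without extra FcRγ, we will proceed as follows.

1. We will record about 100,000 cells over ten doses, from zero to saturation.
2. We will bin fluorescence and compute I = H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Maximizing I over dose probabilities gives channel capacity.
3. Because sparse bins inflate capacity, we will resample at several sizes N, regress capacity on 1/N and report the intercept. We will use a bin count at which estimates plateau and shuffled data give nearly zero bits.
4. We will explain differences using signal power, the variance of per-dose means, and noise power, the mean of per-dose variances.

The line with the higher capacity will be preferred, even if it is dimmer.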